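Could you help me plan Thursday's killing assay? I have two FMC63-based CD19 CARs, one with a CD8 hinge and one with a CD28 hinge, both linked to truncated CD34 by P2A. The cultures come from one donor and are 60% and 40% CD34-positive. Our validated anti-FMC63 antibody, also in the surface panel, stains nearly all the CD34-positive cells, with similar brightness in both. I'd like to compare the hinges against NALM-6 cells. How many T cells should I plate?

Go ahead and normalize on CD34. That becomes misleading when one construct makes the marker but hardly any CAR, which can go unnoticed if the binder cannot be stained. In that setting I would ask for an anti-CD3ζ western blot first. Your anti-FMC63 stain already shows comparable receptor on the surface of both CD34-positive populations, so you do not need one.

1. Mix two parts of the 60% culture with one part untransduced cells from the same donor. Both cultures will then be 40% positive.
2. Calculate ratios from positive cells. For 20,000 targets at 1:1, plate 20,000 / 0.40, or 50,000 total T cells. Use 100,000 for 2:1 and 25,000 for 1:2.
3. Include targets alone, and targets with untransduced T cells at each total cell number, to measure background death.
4. Run replicate wells, read both constructs at the same time, and repeat with further donors using the same staining panel.

With effector numbers and surface expression matched, you can reasonably attribute a reproducible difference in killing to the hinge.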